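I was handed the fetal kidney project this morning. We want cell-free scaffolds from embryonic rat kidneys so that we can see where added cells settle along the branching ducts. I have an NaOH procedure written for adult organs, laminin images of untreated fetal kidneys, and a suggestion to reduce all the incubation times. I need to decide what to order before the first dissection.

I doubt shorter incubations will suffice, because matrix this young may cave in once its cells leave. I need to brace it while they are still there, so I'll order the crosslinker EDC, which should leave them removable.

Before any solvent or lysis, I'll rock the kidneys for 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7, then rinse and decellularize. I'm extrapolating from images of mouse pancreas, so I'll omit EDC from some kidneys and compare duct shape, laminin continuity and cell remnants.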